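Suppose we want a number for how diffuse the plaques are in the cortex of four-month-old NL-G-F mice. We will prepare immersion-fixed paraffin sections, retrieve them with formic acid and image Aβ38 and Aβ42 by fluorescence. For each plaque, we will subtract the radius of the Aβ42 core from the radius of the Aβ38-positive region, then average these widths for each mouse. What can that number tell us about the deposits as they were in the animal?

The usual approach measures paraformaldehyde (PFA) sections and equates stained width with native width, which ignores what preparation contributes. An image records the Aβ that was present, as retained, positioned and exposed to antibody by processing.

For mouse i and fixative f, write the measured width as W(i,f) = T(i) + E(i,f), where T is the native width and E is the change due to preparation. With one fixative, the terms cannot be separated, however many plaques we measure.

Now perfuse with saline and immerse one hemisphere in 4% PFA and the other in Bouin's. Match the embedding, retrieval, staining, regions and imaging. Taking the hemispheres as biologically alike, T cancels:

D(i) = W(i,PFA) − W(i,Bouin's) = E(i,PFA) − E(i,Bouin's).

Expect positive D, since these plaques have Aβ38 halos after PFA and are compact after Bouin's. Because T has canceled, D cannot identify the faithful fixative. PFA might let Aβ spread, or Bouin's might remove or hide a real halo.

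If D is near zero across mice, keep the protocol. Otherwise, report width as fixative-dependent, compare groups within one fixative, and require independent evidence before calling either width native.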